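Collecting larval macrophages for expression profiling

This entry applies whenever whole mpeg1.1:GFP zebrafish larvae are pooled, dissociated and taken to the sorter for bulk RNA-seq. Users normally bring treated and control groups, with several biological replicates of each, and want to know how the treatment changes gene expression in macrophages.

1. Require a second macrophage reporter, such as red *mfap4*. Even at 5 dpf, metaphocytes, neutrophils, dendritic-like cells and NK-like cells express *mpeg1.1*, so GFP and autofluorescence gates retain them.
2. Compare double-positive, GFP-only and total green cells by qPCR, because the added reporter needs local validation. Those populations' respective markers, *epcam*, *mpx*, *flt3* and *eomesa*, should drop in double-positives.
3. Count remaining contaminants by in situ hybridization, since rechecking GFP cannot reveal them.
4. Without such evidence, label libraries "mpeg1.1-positive cells," because their differences may reflect cell composition.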